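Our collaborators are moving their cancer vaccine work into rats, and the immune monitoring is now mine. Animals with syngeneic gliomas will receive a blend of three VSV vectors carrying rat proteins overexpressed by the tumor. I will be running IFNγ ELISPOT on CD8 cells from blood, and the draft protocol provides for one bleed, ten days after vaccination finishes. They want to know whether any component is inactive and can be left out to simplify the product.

One early bleed cannot justify removing anything. In tumor-bearing mice, a VSV-delivered self-antigen at a blend's reduced dose can be silent on day 10 and detectable by day 30, despite the contraction that antiviral timing predicts. That evidence is slight and may not transfer to rats or blood, so I need to check directly.

I will request a second bleed around day 30, sampling dose-matched irrelevant-antigen controls both times. A component that exceeds controls late stays in. Before calling one inactive, I want it given separately at full dose and read late too.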